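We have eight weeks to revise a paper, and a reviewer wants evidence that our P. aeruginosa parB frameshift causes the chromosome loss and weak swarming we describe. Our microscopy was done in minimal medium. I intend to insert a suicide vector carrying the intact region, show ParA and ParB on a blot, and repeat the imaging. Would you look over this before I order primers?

Build the vector for complete allelic exchange, and budget your eight weeks around obtaining a true revertant. The insertion strain you propose may still lose chromosomes and swarm poorly with both proteins at apparently wild-type levels. This is known from only one null allele, so yours could differ, but the revision should not depend on it.

Include sacB and wild-type sequence on both sides of the frameshift. Freeze the first-crossover strain, then counterselect on sucrose. Check loss of the backbone and duplication by PCR, and sequence to identify clones that also lost the frameshift.

Image parent, mutant, intermediate and revertant in your minimal medium at one growth phase, because stationary cultures of the mutant contain more anucleate cells. Around 1,000 cells will reveal the defect, while full rescue needs 5,000 or more. Add separate swim and swarm assays, both blots, and staining for ParB foci.

A recovered revertant lets you tell the reviewer that the phenotype maps to the corrected region. Acknowledge that the frameshift could still act partly through ParA or neighboring genes.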